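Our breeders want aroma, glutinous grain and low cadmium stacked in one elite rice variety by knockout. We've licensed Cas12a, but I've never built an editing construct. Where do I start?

Start by sequencing the three usual targets in your variety: OsBADH2 for aroma, Waxy for glutinous grain and OsNRAMP5 for low cadmium. One construct can knock out all three. Confirm early that someone can transform your variety, as that is often the hardest part, especially in indica.

- Obtain an LbCas12a vector already proven in rice and covered by your licence, with separate strong Pol II promoters, such as maize ubiquitin, for nuclease and guides.
- Use CRISPOR or a similar tool to pick two specific guides per gene in early coding exons, with TTTV PAMs and 23-nucleotide spacers.
- Order the array synthesised with self-cleaving hammerhead and HDV ribozymes around every guide and cloned into the vector, then sequence the whole plasmid. Cas12a can process compact arrays itself, but they can give fewer complete knockouts, even with ribozymes at both ends. This varies between setups, so check editing in your first resistant calli.
- Produce 30 to 50 Agrobacterium events, culturing at 28 to 30°C after co-cultivation, and sequence all targets.
- Self the best plants and select homozygous, transgene-free T1 knockouts from at least three events.
- Measure 2-acetyl-1-pyrroline, amylose, cadmium and manganese in the grain, then test yield.

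Allow 12 to 18 months to reach fixed lines. If the variety won't regenerate, edit a transformable relative and backcross.

Tell the breeders now that OsNRAMP5 also takes up manganese, so knockouts can lose yield and stress tolerance on low-manganese soils. Trial them in the intended fields, and keep the aromatic, glutinous double mutants as both comparison and fallback.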